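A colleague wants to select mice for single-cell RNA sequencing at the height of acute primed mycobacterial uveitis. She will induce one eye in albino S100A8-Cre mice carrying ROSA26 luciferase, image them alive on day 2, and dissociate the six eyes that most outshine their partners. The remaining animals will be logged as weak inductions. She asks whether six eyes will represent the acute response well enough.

The selection needs fixing before the sample size. This reporter produces no reliable acute contrast in live mice with this disease, even though neutrophils predominate. A few eyes may stand out, but she would reject inflamed animals as weak inductions.

Two explanations are plausible, and neither is proven. The line's exposed skin glows before induction, which might hide light from the eye. Alternatively, oxidants and proteases in activated neutrophils might damage luciferase. Both lead to the same practical choice, LysM-Cre, which yields modest contrast with a maximum around day 2. If the second explanation holds, much of that light could come from monocytes and macrophages.

She should keep fellow eyes uninjected, add primed PBS shams, and record a baseline. After dividing each eye's flux by head fur flux, she should subtract the fellow value from the injected value. This is a relative myeloid measure, so the neutrophil proportion needs Ly6G flow cytometry.

I recommend switching to LysM-Cre and sampling across eyes with uveitis confirmed by optical coherence tomography.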